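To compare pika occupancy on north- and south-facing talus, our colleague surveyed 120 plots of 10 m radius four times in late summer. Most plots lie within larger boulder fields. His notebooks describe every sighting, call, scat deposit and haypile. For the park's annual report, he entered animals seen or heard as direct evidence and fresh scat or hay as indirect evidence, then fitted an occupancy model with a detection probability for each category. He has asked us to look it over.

These small plots are surrounded by more talus, so a neighbour's call can easily be recorded inside. Calling that evidence direct does not make it safe, while some of his indirect evidence can confirm occupancy. His model believes both categories completely, which tends to raise occupancy and can hide an aspect difference.

He should regrade the notebooks observation by observation. Fresh scat held together by mucus is unambiguous, along with confident sightings and fresh scat found with fresh hay on one visit. Calls, hay alone and other fresh scat are ambiguous.

Calls, scat and haypiles each then need a binary history and two parameters, so that Pr(record of sign s) = z·p_s + (1−z)·f_s. The state z is 1 in occupied plots, p is true detection and f is false detection. Fixing f at zero for unambiguous observations anchors those plots as occupied and makes both rates estimable.

He can then regress occupancy on aspect within this model. Since the scat-with-hay rule is a judgment call, he should also refit without it.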